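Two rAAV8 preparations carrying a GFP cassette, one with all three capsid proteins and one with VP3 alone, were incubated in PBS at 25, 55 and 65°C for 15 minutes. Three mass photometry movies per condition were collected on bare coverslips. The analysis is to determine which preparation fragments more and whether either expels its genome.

Broad counts below 2 MDa can be mostly an artifact accompanying capsid unbinding, which buffer blanks cannot reproduce. Heated VP1/VP2-containing capsids stick, whereas VP3-only capsids keep unbinding and look more fragmented. We will therefore retain negative masses and calculate unbinding/(binding + unbinding) in mirrored capsid windows. Low-mass spreads of both signs that track this fraction will be suspected background, and fragments will require confirmation by sedimentation velocity. Genome-sized peaks will be tested with nuclease. Because heat can preferentially remove full capsids, ejection claims will require verified empty-free material or an internal standard.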